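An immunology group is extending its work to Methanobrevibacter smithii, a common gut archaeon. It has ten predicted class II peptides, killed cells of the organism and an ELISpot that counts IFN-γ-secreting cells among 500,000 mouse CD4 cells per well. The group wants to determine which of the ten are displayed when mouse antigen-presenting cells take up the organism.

A specific spot requires both a responsive T cell and a displayed epitope. Approximately, S = B + Nfp, where B is background, N is cells plated, f is the responder frequency and p is the chance that a responder is stimulated.

Immunizing with the organism divides the response among many epitopes, so f can be tiny. If f is 0.00001, even perfect peptide recall adds just five spots. A negative cannot distinguish absent presentation from scarce cells.

Immunizing with peptide in adjuvant raises f. Recalling with that peptide confirms the expansion, but bypasses processing. Recalling with whole killed organisms makes p depend on processing, now with enough responders to measure it.

The design follows. Prime each group with one peptide, purify CD4 cells on day 12, and add irradiated naive splenocytes plus peptide, killed organisms or nothing. Subtract unstimulated counts to remove B. Because organisms may stimulate cells regardless of priming, require both remainders to exceed those from adjuvant-only mice.

Applying this to archaea extrapolates from one bacterium. Titrate the killed cells, and check by tetramer staining whether colonization primes the same specificity.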